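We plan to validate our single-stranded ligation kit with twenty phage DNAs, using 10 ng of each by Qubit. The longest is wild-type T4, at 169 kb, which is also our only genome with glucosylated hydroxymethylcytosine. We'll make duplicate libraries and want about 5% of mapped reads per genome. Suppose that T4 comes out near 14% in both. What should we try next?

Most people would suspect T4's length, but you're pooling by mass, so a longer genome earns no extra reads.

I'd look at the use of a single assay for stocks that differ chemically. A detector established on the common form can be partly blind to another. In the cattle bacterium Mycoplasma bovirhinis, primers designed for one version of a gene miss a second, while returning perfectly clean results.

Your dye can give an equally convincing, incomplete answer, and you might discard a sound kit for reporting DNA that you really added. Qubit appears to read T4 about threefold low, probably because its modified bases disturb the dye. Ligation recovers it fairly well, yielding roughly two to three and a half times the nominal share. Tripling your T4 input gives 3/22, or about 14%.

So next, measure thoroughly purified stocks by absorbance too. Divide T4's absorbance-to-Qubit ratio by that of the ordinary stocks, and recalculate the expected shares. If they match your reads, remake the pool by absorbance. Don't switch to multiple displacement amplification, which would cut T4's share a hundredfold or more.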